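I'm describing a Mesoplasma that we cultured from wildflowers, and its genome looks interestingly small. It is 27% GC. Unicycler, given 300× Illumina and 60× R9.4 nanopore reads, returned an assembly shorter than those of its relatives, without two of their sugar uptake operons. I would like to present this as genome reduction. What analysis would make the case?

You first need to show that the DNA is missing from the organism. Unicycler builds on short reads, which can underrepresent very AT-rich regions. Whole operons can then drop out and mimic reduction, even with PCR-free preparation and generous nanopore coverage.

Run Canu on the nanopore data alone, subsampling to verify that the length has stabilized. Polish with your Illumina reads in Pilon, because R9.4 indels can resemble gene decay. Remain skeptical of frameshifts where no short reads map uniquely.

Now align the two assemblies at the nucleotide level, ignoring contaminants and duplicated ends, and look for your operons in any added sequence. Also map raw long reads to a relative carrying them. Claim absence only if the new assembly lacks them and they attract no specific coverage, preferably with reads connecting the flanks.

Omissions can top a tenth of a very GC-rich genome, but that does not predict yours. Reports from different labs conflict, and hybrids can be virtually complete at 30–68% GC. Your own comparison will show whether this isolate is affected.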